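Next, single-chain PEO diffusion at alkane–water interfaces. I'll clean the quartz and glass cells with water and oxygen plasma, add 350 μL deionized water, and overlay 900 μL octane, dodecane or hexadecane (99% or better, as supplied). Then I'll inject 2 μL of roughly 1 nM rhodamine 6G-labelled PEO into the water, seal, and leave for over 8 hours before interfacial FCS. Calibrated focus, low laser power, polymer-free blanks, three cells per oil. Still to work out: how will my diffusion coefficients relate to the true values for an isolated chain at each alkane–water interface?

Consider one chain after injection. It wanders through a few millimetres of water for hours, meets the oil and adsorbs through many weak segment contacts. It meets few other chains: you add about 2 fmol, giving roughly ten per square micrometre if all reach an interface of about 1 cm². For ordinary coil sizes, that is comfortably dilute.

During the same wait, however, other molecules are arriving from the oil. Alkanes of 99% purity commonly contain surface-active traces, such as long-chain alcohols and acids. Your 900 μL holds roughly 3–6 mmol of alkane, so just one part per million supplies several nanomoles, whereas a monolayer needs only about 0.5 nmol. These small molecules diffuse several millimetres in eight hours. Actual coverage depends on their affinity, but neither supply nor time is limiting, and they could vastly outnumber your polymer.

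By measurement time, your chain is therefore probably sharing the surface with an impurity film, which can add drag, alter its conformation or compete for its contacts. Plasma cleaning does not touch this source, blanks miss nonfluorescent material, and three cells from one bottle will reproduce the same bias.

Expect apparent coefficients for PEO at aged, contaminated interfaces, most likely below the clean values, although the size and even the direction need testing. Each oil has different impurities, so the trend with viscosity may also mislead. Pass the alkanes repeatedly through activated basic alumina, confirm that interfacial tension stays steady at roughly 51–54 mN/m over the full wait, and check that diffusion is independent of interface age.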